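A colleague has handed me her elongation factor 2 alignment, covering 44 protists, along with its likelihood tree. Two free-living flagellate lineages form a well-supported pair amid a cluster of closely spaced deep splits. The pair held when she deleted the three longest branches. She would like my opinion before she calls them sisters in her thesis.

Above all, I must find out whether these flagellates are simply the least changed sequences, stranded together when their faster relatives attracted one another. Three deletions can't settle that.

I'll add 100 random sequences of matching length and average composition, one per parsimony analysis, since they tend to land on divergent branches. I'll prune anything drawing at least 5%, repeating for roughly four rounds and comparing ranks as taxa dwindle. If her pair keeps drawing fewest and has the fewest unique substitutions at conserved columns, I can't distinguish it from artifact, though it might be true.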